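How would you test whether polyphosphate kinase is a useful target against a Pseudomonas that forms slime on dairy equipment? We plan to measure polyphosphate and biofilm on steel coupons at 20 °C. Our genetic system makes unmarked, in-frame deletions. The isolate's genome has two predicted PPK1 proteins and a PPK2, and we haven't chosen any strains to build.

Best answer: People often worry about disturbing downstream genes, but in-frame deletions largely take care of that. I would focus on your having several enzymes for one product. The one supplying most of it may be dispensable for a trait that depends on a lesser supplier.

Delete only your dominant PPK1, and you could see polyphosphate collapse, find the slime unchanged, and wrongly dismiss the family.

Acinetobacter baumannii can behave this way. Without PPK1B it has less polyphosphate but keeps its biofilm, and without PPK1A the reverse holds. The cause is unknown, results elsewhere are mixed, and phenotypes in other species usually do follow polyphosphate, so check before assuming either pattern.

Delete each of your three genes separately. Put every mutant on coupons beside the passage-matched parent, including those with normal polyphosphate, and complement any that make less biofilm. If all three look normal, build combined deletions before rejecting the target.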